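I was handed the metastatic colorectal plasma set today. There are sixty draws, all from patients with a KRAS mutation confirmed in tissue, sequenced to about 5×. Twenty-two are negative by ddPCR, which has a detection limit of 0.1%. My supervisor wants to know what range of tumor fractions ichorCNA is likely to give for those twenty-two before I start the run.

My instinct is to say under 0.2%, but that limit concerns only KRAS. A few draws could show tens of percent genome-wide. The rest might sit near 5% because the estimator plateaus, or drop to zero while still containing tumor DNA. I can't know which beforehand, so I'll tell her both are possible.

I need our own floor first. I'll run healthy donors left out of the reference panel and, since they may understate it, independently confirmed low-burden patients. Anything well above that level I'll treat as plausibly real and compare with matched tissue.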